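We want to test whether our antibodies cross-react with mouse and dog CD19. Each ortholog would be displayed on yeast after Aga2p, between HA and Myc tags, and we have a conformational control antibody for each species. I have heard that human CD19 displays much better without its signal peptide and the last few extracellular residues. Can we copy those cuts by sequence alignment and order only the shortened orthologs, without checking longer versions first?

Leave out the native signal peptides by default, but check the membrane-proximal cut before relying on it.

For human CD19 after Aga2p, keeping the signal peptide and 13 largely hydrophobic membrane-proximal residues severely reduces both tags and nearly wipes out conformational binding. The stretch does harm even alone, and P20 to P278 works best. The odds are that these segments compromise folding along with display. A similar benefit is reasonable to anticipate in your orthologs, but their ends may differ, and cutting too far can lose binding. Either a poor long construct or an overcut short one could make a cross-reactive antibody look species-specific.

1. Inspect each ortholog for hydrophobic stretches outside its predicted fold. Use the alignment and exon junctions to suggest cuts, preserving structural cysteines and needed epitopes.
2. Order versions with and without the stretch together. To assess the signal peptide too, add the two matching versions that retain it.
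3. Run three independent inductions, overnight at 20 °C in SG-CAA.
4. Stain for 30 minutes at 4 °C, using 10 nM anti-HA and the other reagents at 67 nM. Measure both tags and the species' control antibody.
5. Confirm that each control reports folding. Hold cells for 10 minutes on ice or at 45, 55, 65 or 75 °C, cool them and stain. Heat should lower binding.

If tags are strong but control binding remains weak across versions, consider the ortholog's own stability. Trimmed human wild type also binds near background for that reason. Mutagenesis and sorting for binding relative to display would then be worth trying, bearing in mind that substitutions can alter the epitopes you are comparing.

For each species, use the version with the best control binding and display, keeping the full ectodomain if trimming adds nothing. Score an antibody as negative only on a construct that binds its control.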